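Dear student,

One fucose sugar helps a variant of the blood protein antitrypsin capture its target enzyme. Trim the tips of the sugar chain, and the advantage vanishes although the fucose remains, probably because it works by positioning those tips.

Consider also antibodies that prompt white cells to swallow malaria parasites. They look much weaker against beads bearing the parasite's coat protein, possibly because beads lack the dense natural arrangement. Each convenient substitute keeps the obvious ingredient while losing something that makes it effective.

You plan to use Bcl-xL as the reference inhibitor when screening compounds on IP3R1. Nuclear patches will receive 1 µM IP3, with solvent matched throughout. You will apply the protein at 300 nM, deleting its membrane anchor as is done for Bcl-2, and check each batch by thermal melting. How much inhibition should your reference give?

Your construct keeps its binding domain, as the trimmed antitrypsin keeps its fucose, but like the protein on beads it has lost its natural placement. Expect no detectable inhibition, which could lead you to condemn a working screen. The anchor may concentrate or orient the protein, though nobody has proved how it helps. More antibody makes beads work, but tripling your dose is no cure.

Bcl-xL requires its anchor for this job even though purified Bcl-2 manages without. Please make all 233 residues, with an N-terminal tag, and check the intact mass, since ordinary gels miss clipping during production. Don't rely on melting, because the truncation is actually the more stable form. Instead, titrate 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, and adopt a batch that halves release near 20 nM.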